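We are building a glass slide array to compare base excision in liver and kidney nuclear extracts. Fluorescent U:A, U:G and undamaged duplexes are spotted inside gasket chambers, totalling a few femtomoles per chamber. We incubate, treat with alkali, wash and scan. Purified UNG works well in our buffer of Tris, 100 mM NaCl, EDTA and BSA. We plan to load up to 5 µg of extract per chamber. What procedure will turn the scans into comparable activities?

Put competitor DNA into the buffer before running any tissue. Your spots offer very little DNA, and binding proteins in the extract can cover it. Active extract may then cleave poorly, and more extract may cleave less, while purified UNG performs normally. Do not count on the salt or BSA for protection.

1. Begin with 1 µg/ml herring sperm DNA in every chamber, including those used for calibration. This is the step likely to matter most.

2. Tune that concentration for the slide. Test zero and several levels around the starting value, both with 5 µg of each tissue extract and with purified UNG. Select the lowest that brings extract cleavage to its maximum without altering the UNG response.

3. Check access to the spots. Incubate one chamber with extract and another with buffer, then give both excess UNG before the alkali. They should lose equal fluorescence. Extra label in the extract chamber suggests continued masking, so return to step 2.

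4. Calibrate each uracil substrate separately. Fit remaining fluorescence y against purified enzyme activity x using y = A·exp(−Bx) + C, where C is the floor, A is the removable signal and B is the decay constant. Solve for samples with x = −ln[(y − C)/A]/B, avoiding values close to C.

5. Dilute each extract and compare tissues only where x is proportional to protein. A drop in activity per microgram at higher loads calls for another access check. If activity is proportional but faint, use the U:G spots, which may react around five times faster than U:A.

6. Verify specificity. Undamaged spots should keep their label, and uracil glycosylase inhibitor should suppress most cleavage wherever UNG is the main enzyme.

In microplates, inhibition begins at around half a microgram per well, but that is a loose guide and your chambers hold less substrate. Masking is also an inferred mechanism, so rely on steps 3 and 5 to establish what holds on your slides.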